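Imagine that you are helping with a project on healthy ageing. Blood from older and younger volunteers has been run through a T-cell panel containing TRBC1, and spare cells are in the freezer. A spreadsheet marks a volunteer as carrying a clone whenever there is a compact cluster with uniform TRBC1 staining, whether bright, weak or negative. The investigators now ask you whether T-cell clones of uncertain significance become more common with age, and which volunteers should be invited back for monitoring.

Before you fit any model, look at how people got into that clone column. A weak cluster was enough. Yet TRBC1 used alone often produces such clusters as an artefact, even without T-cell disease. Counting them can inflate your prevalence, distort the age trend and bring people back to monitor something they never had.

So recode every entry that rests on a dim cluster alone as indeterminate. Don't recode it as negative, because we do not know how many of these subsets hide small clones.

Then thaw the spare cells and stain for TRBC1 and TRBC2 together. Leave out γδ cells, define each candidate by its other markers, and gather at least 200 events. Divide the TRBC2 count by the TRBC1 count. You are looking for a value below 0.18 or above 5.7, having checked those cutoffs on similarly thawed controls. Where surface staining stays faint, stain the cytoplasm.

Now you can compare age groups, counting only demonstrated restriction and showing unresolved cases separately. Base invitations on confirmed clones and their clinical context.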